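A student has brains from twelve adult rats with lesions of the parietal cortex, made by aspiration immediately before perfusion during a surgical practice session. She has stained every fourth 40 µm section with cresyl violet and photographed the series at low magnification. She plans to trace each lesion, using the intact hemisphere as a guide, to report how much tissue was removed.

**When does such tracing mislead?** After NMDA, glia mask neuronal loss, hiding about half, and more months later. NeuN then measures damage better, while one-hour 7 T T2 brightness flags success but inflates size about fivefold.

**Does that apply here?** No. Fresh aspiration leaves a cavity, with no glial scar disguising its edge, so cresyl violet is suitable.

**How should she proceed?** She should trace as planned and multiply summed areas by 0.16 mm. Experience with stains differs between labs, so she can confirm a few borders at higher power.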